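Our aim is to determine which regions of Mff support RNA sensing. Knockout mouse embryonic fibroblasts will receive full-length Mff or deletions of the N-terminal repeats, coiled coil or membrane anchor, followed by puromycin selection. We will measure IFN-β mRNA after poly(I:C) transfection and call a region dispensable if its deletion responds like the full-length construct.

Require the full-length construct to restore cytokine induction before interpreting any deletion. Stable wild-type Mff does not always rescue these cells, because heavy phosphorylation at S146 (isoform 8) can shut off its antiviral function. An inactive deletion would then match the control and be called dispensable.

The panel will therefore use transient transfection without selection by default, with total DNA held at 1.25 µg per well using empty vector. Wild-type Mff delivered this way is only partly phosphorylated and restores the response.

Every run will include wild-type fibroblasts and empty-vector knockouts. The endpoint is IFN-β mRNA, relative to unstimulated wells, 8 h after transfection of 1 µg/mL low-molecular-weight poly(I:C). Sampling at 24 h could miss the knockout's deficit. Expression and localization will help interpret deletions, but neither these nor fission will count as rescue. If the full-length control fails, we will blot it for phosphorylated and total Mff.

Regions will be assigned only from runs in which full-length Mff lifts induction clearly above empty vector and toward wild-type cells.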